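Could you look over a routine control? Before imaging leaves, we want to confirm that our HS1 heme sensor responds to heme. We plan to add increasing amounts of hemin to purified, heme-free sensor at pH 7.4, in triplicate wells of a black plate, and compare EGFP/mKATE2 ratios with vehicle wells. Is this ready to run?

You are supplying a compound and expecting it to find its target, so I first looked at what lies between them. An intervening wall or membrane can make a responsive target seem inert. Leaf discs bathed in hemin can give no sensor response even in the cytosol, probably through poor uptake, although laboratories differ and anyone using discs should check.

Your sensor, however, is purified and dissolved. Hemin has nothing to cross, so run the titration as written and expect the ratio to fall as heme quenches EGFP.

When you reach the separate job of shifting labile heme in leaves, use their own synthesis pathway. Give 0.5–2 mM 5-aminolevulinic acid for 24 hours in darkness to raise it, or 125–500 µM gabaculine for 24 hours to lower it. Read the cytosol, plastids or mitochondria, since nuclei barely respond. For your plate, hemin is the right control.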